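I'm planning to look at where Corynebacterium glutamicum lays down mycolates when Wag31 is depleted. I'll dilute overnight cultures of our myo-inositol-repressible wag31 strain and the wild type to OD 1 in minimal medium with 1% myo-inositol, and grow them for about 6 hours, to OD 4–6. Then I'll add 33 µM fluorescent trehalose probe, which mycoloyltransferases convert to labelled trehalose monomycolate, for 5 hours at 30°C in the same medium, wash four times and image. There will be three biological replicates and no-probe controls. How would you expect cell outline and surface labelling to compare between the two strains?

Your signal starts with mycolates made inside the cell and exported as trehalose monomycolate. Mycoloyltransferases in the envelope then pass a chain to the probe, and the washes remove unreacted probe while leaving the labelled lipid. Wag31 organizes polar growth, but none of these chemical steps should strictly require it.

Could the staining just represent material made before Wag31 ran out? The probe arrives only after six hours of repression and roughly two to two and a half doublings, so existing lipid is dark unless enzymes act on it afterwards. Some older chains may be transferred, and some Wag31 will remain. However, cells that keep enlarging and dividing need new envelope, so old material is unlikely to explain substantial labelling over five further hours. The result would support continued mycolate transfer under depletion, without proving that the outer membrane is normal.

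Once made, labelled lipid can also move. It diffuses within the mycomembrane, and five hours allows enough growth to spread label over the surface. That will largely blur the original insertion sites, although it won't obscure cell shape or the presence of labelling.

I would expect wild-type cells to be rods or slight clubs and depleted cells to be round or swollen, with both clearly labelled around their outlines and at accessible septa. The wild type may retain some polar enrichment, which the round cells should lack. To locate insertion itself, add a pulse of a few minutes and image immediately.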